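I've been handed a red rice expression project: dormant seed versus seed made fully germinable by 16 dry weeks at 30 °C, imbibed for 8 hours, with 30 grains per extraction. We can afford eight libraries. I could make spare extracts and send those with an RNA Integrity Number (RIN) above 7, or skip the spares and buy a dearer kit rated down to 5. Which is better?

My groups share one day's handling after months apart, and a physiological state can outlast whatever produced it. Probiotic E. coli show this: the same serum can kill a strain or let it multiply, depending on its previous growth medium, though the mechanism is unknown.

For my seeds, the lasting influence is afterripening. It lowers red rice RIN from 8–9 to roughly 6–7, probably partly by damaging RNA, and early imbibition doesn't reverse that. Spares cover random failures, but here every afterripened spare could fail too.

I'll buy the tolerant kit for both groups, pilot the extractions side by side, and get the facility's agreement to values near 6. I'll report the gap as a treatment effect confounded with dormancy, since simply adjusting it away could remove real differences.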